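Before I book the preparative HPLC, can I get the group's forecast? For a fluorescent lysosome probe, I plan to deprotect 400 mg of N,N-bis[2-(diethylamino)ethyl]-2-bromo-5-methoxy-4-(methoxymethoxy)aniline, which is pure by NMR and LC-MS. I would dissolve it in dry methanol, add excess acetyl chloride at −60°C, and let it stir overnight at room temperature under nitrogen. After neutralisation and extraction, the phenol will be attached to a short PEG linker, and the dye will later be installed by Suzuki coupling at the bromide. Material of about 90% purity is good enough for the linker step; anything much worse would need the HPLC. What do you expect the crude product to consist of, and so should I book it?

Acetyl chloride in methanol gives dry HCl and methyl acetate, and overnight at room temperature that should comfortably remove an aryl MOM ether. The two diethylamino groups will consume two equivalents first, so I take the excess to be a generous one. The methyl ether should survive, and methanol will intercept the acetyl chloride long before any phenol can.

The bromide deserves more thought. It sits ortho to nitrogen and para to methoxy on a very electron-rich ring. Such compounds can be protonated at the carbon bearing bromine and then lose it to a nucleophile, giving debrominated and rebrominated products. That would ruin the Suzuki step, and for a simple dialkylaniline with this substitution I would take it seriously.

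This molecule, however, will be a dication as soon as it meets acid, with each ammonium only two carbons from the aniline nitrogen. Those charges make the aniline less basic, so more of it might remain unprotonated and able to donate. But they also weaken that donation and oppose putting a third positive charge into the ring, which is what bromine loss requires. The neighbouring bromine also twists the bulky amino group out of conjugation. On balance, I expect debromination to be slow compared with acetal cleavage.

The released formaldehyde equivalent could attack the ring, but the same charges discourage that, and methanol should trap it as dimethoxymethane. The side chains have no leaving group for cyclisation. Oxidation of the aminophenol is unlikely in acid under nitrogen, though it becomes easier in base and air. Poor extraction of this polar product would mainly cost yield.

I expect the crude to be predominantly the intended bromophenol, at about 90% purity or better, and I would not book the HPLC. I would work it up promptly at around pH 9, avoiding strong alkali, and take a crude proton NMR to confirm that the MOM signals have gone and just two aromatic singlets remain. I am fairly confident, at roughly four chances in five, with some bromine loss being the likeliest way for me to be wrong.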